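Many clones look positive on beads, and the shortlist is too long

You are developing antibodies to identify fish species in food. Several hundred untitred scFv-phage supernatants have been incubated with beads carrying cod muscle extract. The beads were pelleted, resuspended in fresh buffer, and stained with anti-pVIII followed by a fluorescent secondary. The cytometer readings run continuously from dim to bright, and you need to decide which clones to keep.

Bead fluorescence comes from every labelled phage, whether it is held by its scFv or merely stuck. Productive cultures contribute more stuck particles. Once the supernatant is removed, even by a spin alone, ample antibody is available to label them, so yield can pass for specificity.

To diagnose this, prepare phage without scFv at 10^8 to 10^10/mL. Process one set as before and another as described below. Background that rises or becomes erratic only under your old procedure implicates the early separation.

To correct it, keep beads and supernatant together and introduce anti-pVIII at 1 µg/mL. Allow one hour of shaking at room temperature before the first spin. Wash once in PBS, then apply secondary at about 4 µg/mL. The remaining free phage presumably mop up excess primary, so using more antibody could undo the benefit and requires fresh controls.

This remedy has little testing behind it across materials. Adopt it if your control readings become flatter and more consistent, and check that any known binder stays visible. Retain clones with at least double the controls' average geometric mean for titring, sequencing and confirmation on muscle sections. Faint binders may be missed.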